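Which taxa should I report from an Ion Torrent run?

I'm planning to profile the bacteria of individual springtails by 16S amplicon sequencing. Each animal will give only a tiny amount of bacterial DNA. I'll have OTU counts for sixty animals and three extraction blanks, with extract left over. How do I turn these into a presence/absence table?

Don't rely on subtracting blanks, because minor contaminants pop up irregularly and often miss them. Split one blank five ways before PCR. If all five share a dominant contaminant, compare against its count within each animal. Keep taxa above it, and drop those below a fifth of it, losing some real ones. Those between are likely only if absent from every blank. That fraction comes from clustered MiSeq data, so tune it on your own blanks. Without a shared contaminant, quantify load and, where it's low, score only taxa that repeat across PCRs and aren't explained by controls.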